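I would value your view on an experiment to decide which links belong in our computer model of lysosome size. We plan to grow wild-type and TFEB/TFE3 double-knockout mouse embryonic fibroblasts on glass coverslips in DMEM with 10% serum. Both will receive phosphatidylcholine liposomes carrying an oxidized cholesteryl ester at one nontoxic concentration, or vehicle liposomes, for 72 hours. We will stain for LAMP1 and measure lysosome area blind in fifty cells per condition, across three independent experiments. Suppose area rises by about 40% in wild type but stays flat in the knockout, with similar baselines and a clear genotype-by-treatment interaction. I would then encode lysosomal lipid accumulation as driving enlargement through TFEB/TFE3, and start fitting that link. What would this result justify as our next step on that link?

The interaction would show that enlargement after this treatment depends on genotype. The proposed link says more: that lipid accumulates in lysosomes and TFEB/TFE3 then converts that load into growth.

Some alternatives are reasonably excluded. Similar baselines argue against knockout lysosomes already being maximally swollen, vehicle liposomes control for the carrier, and blinding limits scoring bias. The nontoxic dose makes swelling from cell death unlikely, and the statistics are sound provided the three experiments are the replicates.

What has not been measured is whether both genotypes accumulate the lipid in their lysosomes. Equal concentrations in the medium do not ensure equal delivery. TFEB and TFE3 regulate endocytic and lysosomal trafficking genes, so the knockout might internalize fewer liposomes or route them differently, although results on uptake in such cells differ between labs. Wild-type lysosomes could then swell simply from stored material, while knockout lysosomes stay small because little arrives. That would give the same LAMP1 result with the factors acting upstream of accumulation, and a model with the wrong ordering could still fit well.

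Showing TFEB nuclear entry would not settle this, since activation could accompany passive swelling. Measuring the cargo is more direct.

The result therefore justifies keeping the link provisional and comparing lysosomal loading before fitting it. Repeat the treatment in both genotypes with a trace of nonexchangeable fluorescent lipid in the liposomes, and quantify total signal per cell within LAMP1 compartments, both before enlargement and at 72 hours. Because a tracer reports delivery rather than retention of the ester, confirm any apparent match by measuring the ester in lysosome-enriched fractions.

Comparable loading without enlargement in the knockout would support fitting a TFEB/TFE3-dependent response, whereas reduced loading would direct attention to an uptake or retention term. Some role for these factors is likely, but their position downstream of accumulation is, on this evidence, little better than an even bet.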